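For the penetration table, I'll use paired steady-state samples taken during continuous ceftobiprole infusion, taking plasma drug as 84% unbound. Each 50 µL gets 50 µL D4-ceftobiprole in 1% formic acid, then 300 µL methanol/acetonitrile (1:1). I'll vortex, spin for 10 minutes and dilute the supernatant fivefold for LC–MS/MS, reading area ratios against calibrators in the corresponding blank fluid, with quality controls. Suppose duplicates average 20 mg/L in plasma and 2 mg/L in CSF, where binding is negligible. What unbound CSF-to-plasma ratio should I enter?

The ratio depends on both fluids being measured accurately, so one concern is drug being carried into the much larger protein pellet from plasma. That would lower the plasma result and inflate apparent penetration, but only if the drug were lost differently from the internal standard, and differently in samples than in calibrators.

Here the D4 standard is added before precipitation and has essentially the same chemistry as the drug. Ceftobiprole binds protein weakly and reversibly, and acid followed by three volumes of organic solvent should release it. Any trapping should therefore affect both forms alike, while calibrators in the corresponding fluid absorb any consistent remaining difference. Moving the ratio from 0.12 to 0.10 would require plasma to have been underestimated by about 16%, whereas a rough expectation for residual bias is a few percent.

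Continuous infusion at steady state also makes paired concentrations a reasonable substitute for an AUC ratio, because lag between the compartments no longer matters.

Unbound plasma ceftobiprole is 20 × 0.84 = 16.8 mg/L, and unbound CSF ceftobiprole is 2 mg/L. The ratio to enter is 2/16.8, or 0.12 (about 12%), with a note that the plasma unbound fraction was assumed to be 0.84.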